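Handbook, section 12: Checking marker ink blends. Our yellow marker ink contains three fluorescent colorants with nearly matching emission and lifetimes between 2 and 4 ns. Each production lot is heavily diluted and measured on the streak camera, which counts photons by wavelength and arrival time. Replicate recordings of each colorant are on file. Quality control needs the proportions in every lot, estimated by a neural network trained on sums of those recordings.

1. Confirm that references and lots share a diluent, because solvent changes brightness and lifetime.
2. Subtract background and crop decays from their peaks to align them.
3. Divide references by concentration at matched exposure, so labels mean concentration fractions.
4. Add them in all proportions, varying replicates. Do this before rescaling channels, which would otherwise corrupt the labels.
5. **Remove dim wavelengths with one fixed mask**, since rescaling magnifies their noise. Cut where replicate lifetimes begin scattering widely.
6. **Divide each remaining wavelength's decay by its own peak height**, in training sums and lots alike. One factor for the whole matrix leaves small spectral differences for the network to learn. Real ink may not reproduce them, so a colorant can appear missing when it is present. Equal heights make the network use decay shape.
7. Flatten the matrices and train.
8. Test both scalings on weighed blends, because simulated blends cannot expose this bias and evidence for the remedy is limited.

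If a reformulation brings clearly different spectra or similar lifetimes, retain the spectral information.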